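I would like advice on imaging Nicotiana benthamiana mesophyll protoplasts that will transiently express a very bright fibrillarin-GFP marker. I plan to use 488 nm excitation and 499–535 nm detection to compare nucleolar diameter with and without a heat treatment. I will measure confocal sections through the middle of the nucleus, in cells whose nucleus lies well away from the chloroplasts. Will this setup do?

Yes, it will. These settings become misleading in such protoplasts when you try to interpret a green rim on a chloroplast, because the organelle's own fluorescence can imitate envelope labeling. You will be measuring a bright body inside the nucleus, distant from any chloroplast, where that fluorescence cannot account for the signal. Lifetime imaging is unnecessary. Include the usual untransformed cells, keep the nucleoli below saturation, and hold acquisition settings and the boundary threshold rule constant between treatments. Go ahead and measure the diameters with your standard GFP configuration.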